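Organisms kept in artificial conditions often yield to challenges that they withstand in their real setting.

Wheat that resists the fungal disease common bunt outdoors can fail after long artificial chilling and greenhouse growth. Prolonged early cold probably weakens some defences while favouring infection, so breeders who trust the indoor verdict discard useful genes.

Likewise, targocil blocks export of a wall polymer in *Staphylococcus aureus* and stops growth in broth. In human serum the polymer can accumulate even at far higher doses, for unknown reasons. Both convenient tests make the organism look too vulnerable.

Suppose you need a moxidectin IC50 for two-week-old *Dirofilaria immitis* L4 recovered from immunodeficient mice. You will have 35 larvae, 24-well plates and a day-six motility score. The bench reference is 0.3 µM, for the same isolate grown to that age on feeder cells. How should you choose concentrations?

The reference describes an artificial upbringing, which can leave organisms unusually easy to harm. Feeder culture corresponds to the greenhouse or broth, and the mouse to the field or serum. Doses centred on 0.3 µM will therefore be too low, wasting the harvest.

Host-reared L4 need roughly 50–65 µM, probably because cultured ones, although motile, are stunted and frail. Extend the series two to three logs upward, as solubility allows.

1. Check the top doses for precipitation in complete medium.
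2. Put five larvae each in vehicle and nominal 0.3, 3, 10, 30, 60 and 100 µM, matching vehicle to the highest solvent level.
3. Fit an IC50 if responses straddle 50% immotility. If they never reach it, report the IC50 as above the highest usable dose.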